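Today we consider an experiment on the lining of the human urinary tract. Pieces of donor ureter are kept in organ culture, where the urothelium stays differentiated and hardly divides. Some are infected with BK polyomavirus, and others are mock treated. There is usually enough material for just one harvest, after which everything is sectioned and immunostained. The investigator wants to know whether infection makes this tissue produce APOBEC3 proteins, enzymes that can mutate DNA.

Your biggest decision is when to fix, and the answer is about day 21.

Experience with dividing cells would suggest a few days, or whenever viral proteins appear. But in this tissue, detectable APOBEC3 comes with the late, destructive stage, when infected cells are isolated and pushed out of the surface. Even at two weeks, you can have large T antigen and VP1 all over the section and almost no APOBEC3. You would wrongly conclude that nothing is induced. Late interferon signalling probably explains the wait, at least for APOBEC3A.

Won't the infected cells have been shed by three weeks? Plenty remain, and the places where they are leaving are exactly where you should look.

So, first, fix infected and matched mock pieces together at three weeks, spending tissue on day 14 only if you have extra. Second, confirm the stage. You want nuclear inclusions, dissolving nuclei and VP1-positive cells departing from an otherwise intact epithelium. Third, cut several levels, since the response is patchy, and co-label APOBEC3 with a viral protein. Use both an APOBEC3A/B/G antibody and an APOBEC3A-specific one. Signal with only the first hints at APOBEC3B without proving it. Fourth, compare three populations with mock: infected cells, their virus-negative neighbours and distant cells. Most positive cells will be neighbours, so counting only infected cells misses much of the response.

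If you find virus without extrusion or APOBEC3, go later with the next donor, provided the mocks stay healthy. If the lining is mostly destroyed, go earlier. Believe a negative only when you have late-stage foci and a positive control that stained.

The evidence for this date is limited and qualitative, and donor, dose or strain may move it, which is why you check the sections. Don't apply it to dividing cells, kidney cells or RNA assays. And remember that staining cannot demonstrate mutation, or prove that an antigen-negative cell is uninfected.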